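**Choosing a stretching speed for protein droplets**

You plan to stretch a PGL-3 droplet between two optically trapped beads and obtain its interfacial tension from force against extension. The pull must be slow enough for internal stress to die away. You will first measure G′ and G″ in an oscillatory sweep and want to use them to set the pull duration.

**Risk:** Timing pulls from the crossover can leave residual stress that inflates the tension. In some condensates, with modes at least fivefold apart, the crossover lies nearer the fast mode. This occurs above a fast-to-slow viscosity ratio of approximately one quarter.

**Check:** Fit two viscosities ηᵢ and times τᵢ to both curves, using G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²), G″ = Σηᵢω/(1 + ω²τᵢ²) and ω = 2πf.

**Action:** If the fit holds, make pulls last many times the slower time's upper confidence limit. Then halve the speed until the tension stops changing, and use that speed.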